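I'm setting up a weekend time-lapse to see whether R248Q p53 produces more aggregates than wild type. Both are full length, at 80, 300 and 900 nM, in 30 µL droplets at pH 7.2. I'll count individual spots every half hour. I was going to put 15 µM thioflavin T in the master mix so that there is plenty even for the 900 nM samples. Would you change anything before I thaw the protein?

Cut the dye to 1 µM, which should suffice even for 900 nM protein. From about 10 µM, and possibly lower, thioflavin T can suppress p53 aggregation, so your counts could be misleadingly small. No safe ceiling is known. Before the main run, incubate your most dilute aggregating sample with 0, 0.5, 1, 5 and 10 µM dye. Finish by raising all of them to 10 µM and promptly comparing spot counts, sizes and intensities. For both variants, use the lowest concentration that gives visible spots during growth and matches the control grown undyed.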